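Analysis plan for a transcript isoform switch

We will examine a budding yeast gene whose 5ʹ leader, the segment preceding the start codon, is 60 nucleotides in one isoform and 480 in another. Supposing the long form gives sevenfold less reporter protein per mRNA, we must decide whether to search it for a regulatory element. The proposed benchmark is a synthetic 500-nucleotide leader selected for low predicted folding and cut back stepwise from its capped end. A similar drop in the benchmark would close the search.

The benchmark will be redesigned, because it could wrongly explain away real regulation. Between 50 and 500 nucleotides, leaders predicted to be unstructured reduce translation in budding yeast reporters by either about eight times or about two times. The lesser reduction comes with an unchanging cap end and exclusion of known repressive cytosine-rich motifs.

We will adopt both features, retaining the first 50 nucleotides and adding 50 at a time ahead of a preserved start codon context. Every construct will be screened for motifs, upstream start codons and whole-mRNA folding.

A separately designed motif-free 500-nucleotide leader, sharing only the ends, must match the longest benchmark in protein per mRNA. Failure will trigger redesign. Following agreement, shared biases such as adenine richness will be varied at fixed length.

We will then divide the natural isoforms' fold drop by the benchmark's fold drop between 60 and 480 nucleotides. The quotient estimates additional repression, though only approximately, as no benchmark is proven to isolate length. If it exceeds one by more than replicate uncertainty, we will search for the element.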